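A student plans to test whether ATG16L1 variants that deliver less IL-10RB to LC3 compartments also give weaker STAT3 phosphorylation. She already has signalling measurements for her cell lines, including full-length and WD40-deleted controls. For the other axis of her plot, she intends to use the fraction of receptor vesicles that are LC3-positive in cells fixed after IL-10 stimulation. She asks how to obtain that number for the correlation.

Overlap in a fixed image is roughly arrival rate multiplied by residence time. IL-10RB's residence is probably short, so ligand alone compresses every genotype towards background and can hide a correlation. Lengthening residence should uncover differences in arrival. She should therefore pretreat her imaging samples with bafilomycin A1, initially 75–100 nM for one to two hours, and retain it during stimulation. This overlap survives the drug despite requiring WD40, unlike V-ATPase-driven lipidation. The kinetic explanation is unproven and the timing provisional, so she must see her controls separate before plotting (variant − deletion)/(full-length − deletion) against signalling.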